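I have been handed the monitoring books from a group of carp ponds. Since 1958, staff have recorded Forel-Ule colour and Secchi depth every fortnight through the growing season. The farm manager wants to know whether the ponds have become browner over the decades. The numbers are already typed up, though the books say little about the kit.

Before fitting anything, I need to know whether staff could always record brown. The scale joins two sets, Forel (1-11) and Ule (12-21). Someone holding only the first would enter 11 or less, or nothing. My range check would pass that, and buying the second set would look like browning.

I'll check for separate Ule numbering, then blank values outside 1-21. Outlier screening can wait, since it might remove correct early readings.

My main job is counting each year's readings of 12 or more in murky water. I'll start at Secchi depths of 2 m or less, tightening that until Ule classes are common in full-scale years. Their share there, multiplied by each year's number of murky samples, gives my expected count. Almost none where I expect many suggests a cap, especially with surplus 11s or blanks.

Carp ponds can also be murky and green, so I'll compare periods at matching transparency, pond and season.

I'll drop apparently capped periods entirely and start where Ule classes appear consistently. If that leaves too little, I'll analyse Secchi depth instead.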